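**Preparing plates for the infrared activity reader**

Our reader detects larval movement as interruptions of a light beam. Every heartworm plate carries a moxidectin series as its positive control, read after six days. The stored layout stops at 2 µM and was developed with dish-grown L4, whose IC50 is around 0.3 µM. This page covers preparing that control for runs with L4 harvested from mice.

1. Replace the stored series with 0.3, 3, 10, 30, 60 and 100 µM. Host-grown larvae may need over a hundred times more drug than stunted, dish-grown ones, so 2 µM could look like a failed control.
2. Confirm that the upper doses stay dissolved in complete medium, and include a solvent-matched well, because precipitation and solvent injury both distort the response.
3. Read dish-grown larvae in the same run. Evidence for the size of the gap is sparse, so establish it on this instrument.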